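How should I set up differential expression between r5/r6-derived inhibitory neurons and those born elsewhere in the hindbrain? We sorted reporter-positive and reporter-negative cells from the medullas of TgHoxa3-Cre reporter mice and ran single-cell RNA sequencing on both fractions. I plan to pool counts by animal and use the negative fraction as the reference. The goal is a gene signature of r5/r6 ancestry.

First retest your reference populations with MafB-Cre and the same reporter. It covers r5 and all of r6, whereas TgHoxa3-Cre misses caudal r6, so your negative fraction may contain entire r6 populations that distort the signature.

These limits are thinly documented, so compare both drivers with Egr2-Cre, which marks r3 and r5, in E11.5 embryos. Populations positive with all three belong to r5, those lacking only Egr2-Cre label belong to rostral r6, and MafB-only populations are caudal r6 candidates, barring late Cre expression. Once coverage is confirmed, use MafB-Cre-negative populations as your reference.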